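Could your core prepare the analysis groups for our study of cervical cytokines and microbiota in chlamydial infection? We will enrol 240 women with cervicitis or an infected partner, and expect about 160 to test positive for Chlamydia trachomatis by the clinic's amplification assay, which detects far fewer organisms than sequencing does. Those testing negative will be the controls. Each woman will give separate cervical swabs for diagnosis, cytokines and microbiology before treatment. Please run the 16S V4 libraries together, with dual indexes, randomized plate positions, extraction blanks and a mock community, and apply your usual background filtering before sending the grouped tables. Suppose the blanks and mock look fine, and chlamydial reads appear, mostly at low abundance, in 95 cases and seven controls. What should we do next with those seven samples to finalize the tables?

Seven of about 80 controls is nearly 9%, and the disagreement runs in a surprising direction. Sequencing should miss some cases, as it has, because it is the less sensitive method. But a woman carrying enough C. trachomatis for us to sequence should usually have been an easy positive at the clinic.

Could we have put those reads there ourselves? Reagent contamination is unlikely with clean blanks and an organism that grows only inside host cells. Indexes can be misassigned, and material can pass between wells, especially with cases and controls side by side. However, both processes usually transfer a small fraction of the source, and most of your cases have few chlamydial reads to give. With dual indexes and a clean mock as well, I would hesitate to blame transfer for all seven, though a heavily infected neighbour could explain some.

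The clinic's sensitivity also applies only when its target is present on its swab. Separate swabs can collect different amounts, and a strain with an altered or missing target can escape the assay while keeping its 16S gene. A related chlamydial species could also test negative and still appear under the same broad name in our tables. These possibilities matter in women recruited for cervicitis or an infected partner.

If the seven are infected, deleting their reads as background would hide the evidence, and counting them as uninfected would probably shrink your cytokine differences. Moving them into the cases would be premature too, since we would be redefining the groups using unconfirmed results from the data being compared.

I cannot yet tell which explanation holds, so I would mark them as discordant and preserve their reads. Before finalizing, we should identify the exact sequences as far as V4 allows, and test fresh extracts of their original specimens with a C. trachomatis PCR against a chromosomal target the clinic does not use. Women with a confirmed infection or a convincing related species would be listed separately, and the rest would remain flagged controls.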